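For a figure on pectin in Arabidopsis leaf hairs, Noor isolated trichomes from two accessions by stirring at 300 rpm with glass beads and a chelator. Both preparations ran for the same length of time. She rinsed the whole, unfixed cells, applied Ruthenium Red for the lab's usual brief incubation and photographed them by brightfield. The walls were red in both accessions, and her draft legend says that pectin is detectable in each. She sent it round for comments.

The usual approach is to stain briefly and read the colour, and its flaw appears when Toluidine Blue O is used on gently stirred trichomes. Those need about an hour, against five minutes after vortexing, probably because intact cells take up that dye slowly. Paleness can then pass for a lack of pectin. Noor, however, used Ruthenium Red, which stains without any visible dependence on the release method. Her stirring therefore gives no reason to extend the incubation. She should keep her normal protocol, and the legend can stand as written.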